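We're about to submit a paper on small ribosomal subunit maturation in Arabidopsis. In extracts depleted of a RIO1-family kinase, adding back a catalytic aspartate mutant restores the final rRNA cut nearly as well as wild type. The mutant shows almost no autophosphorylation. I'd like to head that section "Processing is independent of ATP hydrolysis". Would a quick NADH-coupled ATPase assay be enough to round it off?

No, because that assay sees only released ADP. Your mutant could split one ATP, permit the cut and keep the products while the trace stays flat.

Instead, give particle-bound mutant a trace of alpha-labelled ATP, denature it and look for ADP by thin-layer chromatography, alongside a kinase-free control. Then compare processing of uncut particles by both proteins in buffer, ATP and AMP-PNP, using 1 mM nucleotide for an hour. If AMP-PNP works, binding probably suffices, although a negative result settles nothing. Until then, use the heading "An active-site mutant supports processing".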